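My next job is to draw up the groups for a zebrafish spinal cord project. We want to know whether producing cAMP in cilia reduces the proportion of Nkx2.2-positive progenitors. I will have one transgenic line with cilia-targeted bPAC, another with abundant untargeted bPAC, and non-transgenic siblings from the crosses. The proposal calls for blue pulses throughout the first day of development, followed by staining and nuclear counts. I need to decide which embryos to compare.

The natural first move is to light both transgenics and call the untargeted one my negative control. That only works if the untargeted enzyme leaves fate alone, and I have no evidence that it does. In human forebrain organoids lacking GPR161, strongly expressed bPAC lit for two weeks reduces ventral progenitors from the cytosol as well as from cilia. Whether this carries over to fish and a single day of light isn't established. If it does, both my groups would shift together and I could miss a real ciliary effect.

The check I need is untargeted embryos beside their siblings without bPAC, under exactly the pulses and duration in the proposal. I will count the Nkx2.2-positive fraction in each. If the transgenics come out lower, they are not an inert control.

I will also split each transgenic clutch between light and darkness, so that each construct's response has its own reference. Until we have shown compartment specificity in these embryos on this schedule, the untargeted line goes on my sheet as a treatment group.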